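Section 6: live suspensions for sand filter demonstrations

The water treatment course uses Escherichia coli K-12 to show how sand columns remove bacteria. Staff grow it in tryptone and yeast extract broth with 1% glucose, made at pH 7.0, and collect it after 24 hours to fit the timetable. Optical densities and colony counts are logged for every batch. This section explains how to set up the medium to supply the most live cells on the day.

Choose the starting pH by how many cells are alive at 24 hours. Neutral broth suits early growth, but E. coli turns excess glucose into acids that can stop growth and reduce survival.

1. Adjust cooled, autoclaved portions to pH 7.0, 8.0, 8.5 and 9.0 with 1 M NaOH. Go well above the growth optimum, because a small increase neutralizes little acid.
2. Equalize the volumes and filter at 0.22 µm to restore sterility.
3. Inoculate and incubate all portions identically, so that differences reflect the broth.
4. After 24 hours, measure each final pH to see how far it fell.
5. Plate dilutions, since optical density also registers dead cells. Use CFU/ml = colonies × dilution factor ÷ ml plated.
6. Run the series on three different days to allow for variation, and adopt the start with the highest count.

The benefit of a strongly alkaline start is known from Haemophilus influenzae and may not carry over. The highest value may inhibit K-12, so keep pH 7.0 if nothing beats it.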